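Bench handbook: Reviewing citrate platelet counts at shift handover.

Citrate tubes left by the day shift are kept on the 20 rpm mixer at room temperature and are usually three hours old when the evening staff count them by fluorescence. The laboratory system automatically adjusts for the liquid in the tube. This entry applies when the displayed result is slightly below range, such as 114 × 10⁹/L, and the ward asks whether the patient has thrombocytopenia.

Most people would first add 10–20% for citrate, which undercorrects these samples.

1. Confirm the time spent turning. Three hours hides about 30% of platelets in clumps, around double the loss without mixing.
2. Divide the displayed result by 0.70, because dilution adjustment does not cover clumping. Thus 114 suggests roughly 160, which is probably normal.
3. Release the measurement with the estimate labeled approximate, because patients differ considerably.
4. Request another sample and count it immediately, bypassing the mixer, because losses in citrate begin within minutes.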